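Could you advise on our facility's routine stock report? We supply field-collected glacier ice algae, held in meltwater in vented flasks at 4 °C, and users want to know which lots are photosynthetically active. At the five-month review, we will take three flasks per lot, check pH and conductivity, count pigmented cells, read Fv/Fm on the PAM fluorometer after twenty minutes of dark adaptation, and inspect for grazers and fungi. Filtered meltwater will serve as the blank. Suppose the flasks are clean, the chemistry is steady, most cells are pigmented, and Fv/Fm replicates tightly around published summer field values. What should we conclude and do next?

A useful test of any stock check is whether an inactive lot could pass it. Here it might. Cells can stay coloured after they stop working, and a flash given after dark adaptation probes photosystem II without requiring the rest of the chain to keep running. Tight replicates would only show that the flasks are alike.

Theory cannot tell you whether this really happens in storage. Limited experimental evidence from glacier ice algae suggests that it can: pigment and a respectable Fv/Fm may persist for months even though electron transport has become undetectable.

Conclude only that the lots retain variable fluorescence. Before labelling any as active, follow each dark reading with a rapid light curve of nine 20-second steps, reaching about 3,500 µmol photons m⁻² s⁻¹. Calculate relative electron transport as half the effective yield times irradiance, and certify lots with a measurable response, reporting their maximum rate. For flat curves, confirm that the instrument responds to active algae, then record "transport undetectable" without declaring the cells dead.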